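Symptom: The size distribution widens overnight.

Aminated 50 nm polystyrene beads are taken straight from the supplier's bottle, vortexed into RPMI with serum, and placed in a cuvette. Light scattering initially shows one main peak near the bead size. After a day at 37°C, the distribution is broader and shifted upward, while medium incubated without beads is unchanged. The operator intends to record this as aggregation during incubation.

These beads were only vortexed, and they started out well dispersed. When aminated beads look clumped immediately after sonication in serum-containing medium, the treatment itself may be responsible, and an unsonicated aliquot is needed before blaming the medium. This sample already is unsonicated, so the operator's reading stands. Record the change as aggregation during incubation and report both the initial and final distributions. Make suspensions immediately before dosing, and bear in mind that cells encounter more clusters late in the exposure.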